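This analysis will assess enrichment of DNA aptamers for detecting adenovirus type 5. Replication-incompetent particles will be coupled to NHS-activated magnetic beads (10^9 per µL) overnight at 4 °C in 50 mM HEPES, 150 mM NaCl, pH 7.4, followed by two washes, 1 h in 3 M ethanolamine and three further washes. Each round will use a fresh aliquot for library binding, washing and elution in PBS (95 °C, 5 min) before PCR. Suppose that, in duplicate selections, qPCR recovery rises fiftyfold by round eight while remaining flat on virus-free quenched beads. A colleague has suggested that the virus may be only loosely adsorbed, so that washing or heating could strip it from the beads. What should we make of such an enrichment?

NHS beads were developed for proteins, and rely on accessible amines and an amine-free coupling buffer. Adenovirus offers many surface lysines, and HEPES with saline doesn't compete for the ester. Overnight coupling at pH 7.4 should therefore attach particles covalently at several points. Some adsorbed virus may remain, but five washes and the quench should remove most of it. For stripping to defeat the selection, nearly all the target would have to leave during the washes. That would carry binders away and lower recovery, so it cannot readily explain a fiftyfold rise confined to virus beads.

Heating to 95 °C will certainly disrupt capsids and release material, but by then the binders have already been selected, and you want them in the eluate. Each round starts with fresh beads, so the damage doesn't accumulate. Any background from released viral DNA or protein should also be about the same in every round.

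Where a virion differs from a simple protein is that its subunits are held together noncovalently, which makes the 3 M ethanolamine worth a thought. Adenovirus tolerates molar salt, and at the usual quench pH of about 8 to 9 I would expect capsid proteins, especially the robust hexon, to remain available even if some particles are damaged. Unadjusted ethanolamine, at roughly pH 12, would be destructive, so make sure you use the pH-adjusted reagent.

I would take the result as real enrichment of sequences that bind the immobilised adenovirus preparation. The flat recovery on quenched beads argues against bead binders or a general rise in stickiness, and your colleague's mechanism gives no reason to change the protocol. Go on to sequence the pools and test individual candidates against free virus, an unrelated virus and producer-cell material to establish their affinity and specificity for detection.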